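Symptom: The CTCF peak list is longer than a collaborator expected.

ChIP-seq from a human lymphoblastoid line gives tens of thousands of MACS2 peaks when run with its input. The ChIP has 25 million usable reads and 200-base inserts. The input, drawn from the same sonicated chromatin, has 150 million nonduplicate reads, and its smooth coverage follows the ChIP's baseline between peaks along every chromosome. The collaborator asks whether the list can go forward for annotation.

Diagnosis: A control can inflate a peak list when it is sparse or uneven. MACS2 takes local background rates from the control, so wherever those rates fall short of the real ChIP background, slight bumps can become significant. With such a control, or one of unknown quality, it is worth calling peaks with and without it and inspecting what it adds.

This input is deep and already known to follow the ChIP baseline. The underestimate that would produce false calls is therefore absent. CTCF also normally occupies tens of thousands of sites in human cells, so the count gives no reason for concern.

Action: Keep the input and finish the usual analysis.

1. Confirm that the command used the measured insert size, as in `macs2 callpeak -t ctcf.bam -c input.bam -g 2.7e9 --nomodel --extsize 200 -q 0.05 -n ctcf`. Rerun if it used a substantially different length, because that value determines how reads are extended into coverage.
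2. Leave the scaling at its default. MACS2 scales the larger library down to the smaller, so the difference in depth needs no manual correction.
3. Remove blacklisted regions using the list for your genome assembly. These regions attract artifactual reads even in good experiments.
4. Perform routine quality checks. Summits should stand clearly above their flanks, and the CTCF motif should be concentrated near them and more frequent than in matched random regions.
5. View a few established sites, such as the H19/IGF2 imprinting control region, to confirm that they were called.
6. Annotate the filtered peaks. Report the count, both read depths, the software version and the full command, and use the same settings for any replicates.

Tell the collaborator that the list is of an ordinary size for this protein and can go forward once these routine checks pass.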